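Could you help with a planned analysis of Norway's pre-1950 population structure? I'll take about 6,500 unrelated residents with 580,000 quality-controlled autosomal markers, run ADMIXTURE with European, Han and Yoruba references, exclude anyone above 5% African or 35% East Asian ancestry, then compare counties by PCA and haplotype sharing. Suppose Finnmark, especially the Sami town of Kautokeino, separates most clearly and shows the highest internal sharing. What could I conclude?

I start with what continental ancestry filtering assumes: that reference populations stand in for the real sources, so an East Asian component signals recent immigration. That fails for the Sami, whose old Siberian-related ancestry will partly be assigned to Han. A strict cutoff would remove the people of interest, so 35% makes sense.

Could it also admit someone with an East Asian grandparent? Yes, but to create this result, such people would have to be concentrated in Kautokeino and share ancestors with one another. Unrelated immigrant families would lower average haplotype sharing and scatter towards Han in a reference PCA. They are more likely to be a few urban outliers, so I don't think they explain the pattern.

I also wonder whether today's residents represent the population before 1950. Later movement mostly blurs regional differences, especially in cities, and is unlikely to manufacture extensive sharing in a rural town after relatives are excluded. Shared segments a few centimorgans long generally trace back many generations, although residence alone cannot give a precise 1950 snapshot.

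I would conclude that Finnmark, particularly Kautokeino, is the most differentiated population sampled, consistent with longstanding Sami ancestry plus drift in a small, relatively isolated population. That structure very probably predates 1950. I would not read the Han fraction as literal Chinese ancestry, or treat Kautokeino as representative of all Sami or all Finnmark. Dating the isolation or admixture would require segment-length analysis, and separating Sami from Kven contributions would need suitable references.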